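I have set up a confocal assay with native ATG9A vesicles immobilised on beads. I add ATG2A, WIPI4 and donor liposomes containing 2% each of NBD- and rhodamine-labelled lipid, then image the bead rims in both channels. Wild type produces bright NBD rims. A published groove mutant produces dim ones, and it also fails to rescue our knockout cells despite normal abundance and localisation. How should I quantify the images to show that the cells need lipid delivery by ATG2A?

The natural first move is to compare NBD brightness and call the difference transfer. However, rim brightness also depends on how many donors are bound. A poor tether would give dim rims and could fail in cells while still localising to one membrane. Tethering defects in such mutants rest on a single unquantified in vitro observation, so find out whether yours has one.

1. Check whether this exact mutant has been tested for tethering under comparable conditions. If it has not, the next two steps matter most.

2. Titrate mutant and wild type side by side, reaching well below saturation. Excess protein can conceal weak capture. Include beads without added protein, because native vesicles can bind liposomes themselves.

3. Plot background-corrected rim rhodamine, excited directly, against concentration as your measure of donor capture. A lower or right-shifted mutant curve indicates impaired tethering.

4. Keep lipids, vesicle sizes and partners identical when assessing transfer. WIPI4 and membrane-anchored LC3B each enhance both activities.

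5. Measure bleed-through with rhodamine-only liposomes. For each bead, calculate R = (NBD signal − bleed-through) / rhodamine signal, then divide by R without protein. Values above one indicate dequenching beyond simple binding. Avoid interpreting ratios from rims barely above background.

6. If you also score lipid remaining after washing, verify that ATG2A washes off and confirm transfer by dequenching. Otherwise, attached donors could pass for delivered lipid.

7. Read capture and transfer together. Normal capture with lost dequenching and failed rescue supports a cellular requirement for transfer.

If capture is reduced, normalising the images cannot tell you which defect stopped the cells. In that case, report that the residues are needed for a function beyond targeting, and that the result is compatible with a transfer requirement but may also reflect impaired tethering. It would not show that transfer is unnecessary.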